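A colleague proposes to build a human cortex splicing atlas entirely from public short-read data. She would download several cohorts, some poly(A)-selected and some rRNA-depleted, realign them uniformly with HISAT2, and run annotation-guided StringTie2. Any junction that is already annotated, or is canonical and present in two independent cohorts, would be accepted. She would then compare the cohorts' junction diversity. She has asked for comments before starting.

The acceptance rule needs another step ahead of it. HISAT2 and STAR report false introns between nearby repeats of similar sequence, and these can be canonical, appear in independent cohorts and already be annotated. Uniform realignment won't even out the burden, because the suspect share of spliced alignments in cortex runs five to eight times higher with rRNA depletion than with poly(A) selection. The depleted cohorts could look more diverse for that reason alone.

She should apply EASTR to each realigned sample. It tests 100-base windows around the two splice sites for similarity, counts genomic copies of the similar sequence, and removes alignments at suspect junctions. She can expect about 5–20% fewer unannotated introns and usually a few more reference transcripts. It can screen her guide annotation too, though that has no established benefit for assembly.

The flagged list should accompany the atlas, since some entries could be real, and the remaining junctions still need the usual checks. I recommend proceeding with assembly from filtered alignments, publishing each cohort's flagged fraction, and calculating diversity from the distinct junctions that remain.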